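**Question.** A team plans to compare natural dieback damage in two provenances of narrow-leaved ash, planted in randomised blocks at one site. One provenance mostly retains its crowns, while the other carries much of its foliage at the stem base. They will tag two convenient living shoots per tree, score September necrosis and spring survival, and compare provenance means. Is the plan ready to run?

**Model answer.** Uneven exposure to spores is handled by the randomised blocks. Convenience, however, will draw a different part from each group, so differences between parts will be attributed to the groups. Detergents tested on separate strips of pig intestine can be misranked in this way, because cells survive better on its smooth region than on its wrinkled one.

Here one provenance supplies branches and the other basal sprouts. The one losing its crowns might therefore be recommended as healthier.

In common ash, limited evidence shows that very vigorous shoots can have much less necrosis and mortality, for unknown reasons. That warrants a check in this relative, so the plan needs amending. Tag branch terminals in both provenances, and record origin and leaf count. Treat shoots with more than 20 leaves separately, test that cutoff by plotting damage against leaf count, and rank the provenances on ordinary shoots.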